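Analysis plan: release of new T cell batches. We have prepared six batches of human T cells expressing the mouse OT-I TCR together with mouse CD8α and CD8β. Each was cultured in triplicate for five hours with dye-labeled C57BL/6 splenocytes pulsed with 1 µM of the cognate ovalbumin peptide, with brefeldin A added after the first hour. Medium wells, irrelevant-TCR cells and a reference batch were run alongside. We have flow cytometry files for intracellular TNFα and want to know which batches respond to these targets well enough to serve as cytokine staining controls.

TNFα will be the primary endpoint. It can mislead when a TCR is being cleared of reactivity to normal splenocytes, probably because sparse self-antigen triggers degranulation with little cytokine production. That question requires CD107a. Our splenocytes, however, carry a saturating dose of a strong agonist, and we are asking about the cytokine response to that dose. Weak presentation is not an issue, so the existing files are sufficient.

1. We will gate on live, single, dye-negative human cells, which keeps splenocytes out of the denominator. Within that gate, we will select cells expressing mouse TCRβ and mouse CD8, so that differences in transduction are not mistaken for differences in function.

2. We will set the TNFα gate on unstimulated cells and apply it consistently across the run, recording the percentage positive and the number of gated cells in each well.

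3. For each batch, background will be the higher of two means: that batch in medium, or irrelevant-TCR cells on pulsed splenocytes. The net response will be the batch's mean on pulsed splenocytes minus this background.

4. We will examine the reference batch first. If it fails to respond, we will check the peptide, secretion block and staining, and repeat the run before judging any new batch.

5. A batch will pass if its net response exceeds three standard deviations of the negative controls, its replicates agree, and its positive population is distinct enough to guide gating. We will also report its response relative to the reference.

6. A batch that fails in a valid run will be checked for viability and receptor expression, then retested or remade.

The release record will state that passing batches produce TNFα in response to abundant cognate peptide. That is the property a cytokine staining control needs, and no additional marker is required to establish it.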